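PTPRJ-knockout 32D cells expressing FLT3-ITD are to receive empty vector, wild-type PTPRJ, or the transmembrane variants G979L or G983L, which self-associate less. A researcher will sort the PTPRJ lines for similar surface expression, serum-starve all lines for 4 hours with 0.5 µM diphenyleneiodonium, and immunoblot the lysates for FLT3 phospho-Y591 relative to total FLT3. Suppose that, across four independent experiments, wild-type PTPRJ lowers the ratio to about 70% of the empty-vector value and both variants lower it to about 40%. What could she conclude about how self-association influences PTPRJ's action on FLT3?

My first question is whether the substitutions could make PTPRJ a better enzyme independently of self-association. The reduction in phosphorylation grows from 30% to 60%, so that would take a substantial catalytic gain. Both residues lie in the membrane, well away from the cytoplasmic active site, and two different substitutions give the same result. A direct catalytic improvement seems unlikely, and any gain that follows from separating the molecules would itself be an effect of self-association.

Could the variants simply supply more working phosphatase? Sorting for similar surface expression makes a large difference in dose unlikely, and the knockout removes endogenous PTPRJ. FLT3-ITD drives production of oxidants that inactivate PTPRJ, but diphenyleneiodonium limits this in every line, so it helps reveal the activity being compared. Normalizing to total FLT3 accounts for changes in receptor abundance.

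I think she can conclude that transmembrane self-association restrains PTPRJ's action on FLT3-ITD under these conditions. Weakening it roughly doubles the reduction in Y591 phosphorylation, leaving a ratio about 43% below that with wild-type PTPRJ. Better access to FLT3 is a plausible explanation, although this blot does not distinguish it from relief of catalytic inhibition within the oligomer.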